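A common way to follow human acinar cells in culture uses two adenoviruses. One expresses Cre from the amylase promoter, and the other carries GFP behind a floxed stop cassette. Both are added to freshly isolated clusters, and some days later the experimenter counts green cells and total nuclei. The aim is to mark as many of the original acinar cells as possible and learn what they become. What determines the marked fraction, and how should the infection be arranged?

A green cell must have received both vectors and then made enough Cre to remove the stop. Ignoring leakiness and differences in growth or survival, we can write:

Marked fraction ≈ A × D × R.

Here A is the starting acinar fraction, D is the chance that an acinar cell receives both vectors, and R is the chance that it then recombines the reporter.

The preparation fixes A. The obvious way to raise D is a longer incubation at 37°C. However, R depends on the amylase promoter, and warm acinar cells rapidly become duct-like, with amylase transcripts dropping about four orders of magnitude in ten days. Time spent raising D therefore lowers R.

We need a condition that pauses this change while allowing delivery, and 4°C provides it. Vector probably accumulates in the cold, ready to produce Cre upon warming, before the promoter falls silent. The exposure must still be long, since a few cold hours bring no dependable gain. Finally, chilled cells make almost no reporter, so a warm phase must follow.

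These requirements give the procedure.

1. Wash the clusters twice in PBS on the day they are isolated, allowing five minutes for settling.
2. Suspend them in cold Advanced RPMI containing antibiotics and no serum.
3. Add each virus in a volume equal to 100 × cell number ÷ infectious titre.
4. Incubate overnight at 4°C, which raises D while protecting R.
5. Wash, then add about 10 mL of medium with 5% fetal bovine serum per 100 µL of settled cells.
6. Culture at 37°C, renew the medium every two days, and count around day five.

The marked fraction can approach 0.3 with direct plating. The mechanism is inferred and the evidence narrow, so test both overnight temperatures on one donor. Constitutive GFP virus reports on delivery, reporter alone reveals leakiness, and early amylase staining checks specificity. The method does not carry over to lentivirus, and other promoters and cell types remain untested.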